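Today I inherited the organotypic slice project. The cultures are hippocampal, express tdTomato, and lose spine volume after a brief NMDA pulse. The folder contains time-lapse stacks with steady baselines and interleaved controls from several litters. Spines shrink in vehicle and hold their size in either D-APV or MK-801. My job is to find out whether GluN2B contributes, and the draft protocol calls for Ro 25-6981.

Spine shrinkage can be driven by agonist binding to GluN2B with no ions passing through the channel. Where that happens, as in acute juvenile mouse slices, Ro 25-6981 lowers current yet misses the structural signal, and I would need conantokin-G to compete at the glutamate site.

That kind of shrinkage survives MK-801, though, and ours does not. These cultures probably require ion flow, so reducing GluN2B current is a sensible test. I will keep the draft protocol.

I will assign sister cultures to Ro 25-6981 or vehicle, let the drug equilibrate, and leave it on throughout imaging. Each treatment also gets a group without NMDA, in case the drug changes spine size by itself. After subtracting background and correcting overall brightness, I will normalize integrated spine fluorescence to baseline and compare values at 50–60 minutes, counting donor animals as replicates.

Less shrinkage would support a GluN2B contribution. If nothing changes, I will verify that the drug reduced current, remembering that the unblocked remainder might be sufficient.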